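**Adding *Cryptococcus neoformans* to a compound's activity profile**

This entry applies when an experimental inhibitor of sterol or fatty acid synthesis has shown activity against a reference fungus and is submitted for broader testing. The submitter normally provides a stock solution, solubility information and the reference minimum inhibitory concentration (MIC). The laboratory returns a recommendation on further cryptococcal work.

1. **Always test in both air and 5% CO2.** Host-level CO2 remodels this yeast's membranes, so air alone can give a false negative despite passing quality controls.
2. Prepare duplicate twofold series in RPMI 1640 with 165 mM MOPS, pH 7. Exclude serum and Tween 80, whose fatty acids can mask inhibition.
3. Seed 200 µL wells at 1,000 cells/mL from a shared suspension, so that inocula match. Apply permeable seals to allow gas exchange.
4. Hold both incubators at 35°C for 72 hours, because unequal temperatures confound the comparison.
5. Confirm pH and drug-free growth in each atmosphere before scoring complete visual inhibition, because poor growth can mimic potency.
6. Calculate MIC(air)/MIC(CO2). Require a reproducible fourfold or greater shift, since one dilution is ordinary variation.
7. Recommend follow-up when the CO2 MIC is near the reference MIC, and lower the priority when neither plate shows activity. List both results so that their conditions are clear.

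Supporting evidence is limited, so check each compound and species individually. Clinical reports must still use standard conditions.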